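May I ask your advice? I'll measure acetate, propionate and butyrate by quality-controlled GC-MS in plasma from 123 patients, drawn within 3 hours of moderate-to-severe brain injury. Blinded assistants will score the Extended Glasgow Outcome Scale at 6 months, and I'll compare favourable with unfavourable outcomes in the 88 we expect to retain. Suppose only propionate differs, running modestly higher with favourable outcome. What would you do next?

We lose 35 of our 123 patients, so let's first ask whether that could create the difference. If those patients simply had higher or lower propionate, we would shift the range represented, but we wouldn't generally manufacture a relationship with outcome. For that, loss must depend on both, such as low-propionate patients who recover well disappearing preferentially. Nobody knows their level, so this would need an indirect link, and we have no reason to expect a strong one. We also have baseline plasma from everyone, which lets us compare those retained with those lost.

Next, could propionate reflect the patient's initial condition? Age, injury severity, shock and early fluids might influence both its level and recovery, and a modest difference wouldn't need much confounding. Simple dilution should affect butyrate too, so it is a weak explanation. A link with severity would leave the association real, while limiting what it adds to bedside assessment.

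We would treat this as a modest, provisional association between higher early propionate and better recovery. Next, we would fit propionate as a continuous predictor of the full ordinal outcome scale, adjusting for a few prespecified variables such as age, Glasgow Coma Scale score, pupil response and sampling time. We would show all three acids with their intervals, since one reaching significance doesn't establish that it behaves differently from the others. If propionate still adds information, we would test it as the single prespecified marker in an independent cohort before proposing prognostic use or supplementation.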